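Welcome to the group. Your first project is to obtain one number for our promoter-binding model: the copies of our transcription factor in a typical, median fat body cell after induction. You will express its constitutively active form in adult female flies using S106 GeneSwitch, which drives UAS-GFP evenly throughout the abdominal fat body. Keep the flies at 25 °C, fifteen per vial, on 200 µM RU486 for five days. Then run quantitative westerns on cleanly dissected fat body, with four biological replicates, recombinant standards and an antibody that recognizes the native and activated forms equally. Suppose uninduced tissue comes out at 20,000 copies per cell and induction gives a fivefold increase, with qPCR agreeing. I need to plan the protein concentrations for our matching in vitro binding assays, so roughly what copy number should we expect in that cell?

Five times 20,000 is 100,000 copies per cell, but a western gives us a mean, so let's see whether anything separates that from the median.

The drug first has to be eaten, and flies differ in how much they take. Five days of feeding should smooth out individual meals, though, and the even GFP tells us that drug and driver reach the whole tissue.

Our factor still has to be made and retained in each cell, and GFP cannot report on those steps for a different protein. The qPCR does not fill the gap, because it pools cells too. We know that induction adds an average of 80,000 copies, but we have measured nothing about which cells hold them.

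Logic shows only that the sharing could be unequal. What we could not have worked out, and what limited experimental evidence shows, is that an activated factor can build up in only about a quarter of fat body cells despite uniform GFP. Why, and how commonly, remains unclear. If ours behaved that way and the other cells stayed unchanged, responders would hold 20,000 plus four times 80,000, or 340,000 copies, while the median stayed near 20,000. An assay matched to 100,000 would represent neither group.

So we cannot give a median from the blot. We will immunostain the factor in induced and uninduced flies from the western cohorts, measuring every cell identified by a nuclear stain. If the whole population shifts together, we can use roughly 100,000. If only a minority shifts, we will use about 20,000 and model the responders separately. We will fix the binding concentrations after that measurement.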